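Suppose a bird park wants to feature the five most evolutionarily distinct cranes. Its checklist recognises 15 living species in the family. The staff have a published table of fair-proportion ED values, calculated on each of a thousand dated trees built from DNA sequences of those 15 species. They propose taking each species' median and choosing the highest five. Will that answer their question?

Yes, it will. Recall when a published ranking needs more care. If some species were missing from the phylogeny, their scores may have been filled in from their relatives. Such imputed values can run high or low depending on the method, so ranking them beside tree-derived values can put the wrong species on a list. The evidence on those errors is mixed, and with such a table you would check your own clade by recalculating on complete trees.

Now count the cranes. There are fifteen on the checklist and fifteen in the sequence data. Every score comes from a sampled tip, and there is no missing species to place.

So we proceed as the staff suggested. Each value already represents the sum, from root to tip, of each branch's length divided by the number of species descending from it. Take the median of the thousand values for each crane, sort the medians and choose the first five. To show whether fifth place is a close call, report how often each crane makes the top five across trees. The park can then order its signs.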